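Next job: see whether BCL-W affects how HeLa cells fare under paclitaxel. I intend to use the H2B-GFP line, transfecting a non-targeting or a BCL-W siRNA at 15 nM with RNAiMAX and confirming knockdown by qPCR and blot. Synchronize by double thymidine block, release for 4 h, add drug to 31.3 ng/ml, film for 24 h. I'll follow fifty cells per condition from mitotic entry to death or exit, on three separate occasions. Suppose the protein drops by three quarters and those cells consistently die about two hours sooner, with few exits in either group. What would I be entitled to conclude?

I'll start with the siRNA and follow its effect through to the timing. It lowers the message, and the blot shows that about a quarter of the protein remains. That is a population average, so some filmed cells will have more and some less, but this would tend to dilute a real effect. The siRNA could also reach other transcripts, which a non-targeting control cannot reveal. A modest loss of MCL-1 or BCL-XL could plausibly shift death by two hours. At 15 nM, with good depletion and the direction expected for an anti-apoptotic protein, I favour the intended target, though one sequence cannot prove it.

Next I follow the cells. They should reach mitosis roughly eight to ten hours after release, or four to six hours into the film, having already met about 37 nM paclitaxel. That leaves most of them some eighteen hours of observation. Because each clock starts at mitotic entry, a difference in recovery from thymidine won't itself appear as faster death. Cells still arrested at the end should be retained as censored observations, but losing the longest survivors would probably trim the controls more and shrink the gap.

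Then I ask where else an arrested cell could go. It could slip out of mitosis, and a change in slippage could alter the average death time just by changing which cells remain to die. With few exits in either group, there is too little of that to plausibly explain a consistent two-hour shift.

I would conclude that BCL-W knockdown hastens death during paclitaxel-induced mitotic arrest by about two hours in these HeLa cells, supporting a role for BCL-W in restraining that death. A second siRNA or a resistant rescue construct would secure the attribution. I wouldn't claim that more cells ultimately die, that slippage is regulated by BCL-W, or that two hours represents its full contribution, since the depletion is partial.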